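Dear student,

How much does a signal in the right place prove? A drug precipitate may show a Raman band exactly where the melted drug does, and so be declared amorphous. Yet another crystal form can give that same band, and it takes more, such as diffraction, to expose it.

Or take nanodiscs, tiny belted rafts of lipid that carry membrane proteins. Discs with two passengers can leave a sizing column where small discs with one would, probably because the second displaces lipid. In both fields, unlike objects give one reading, and observers pick the identity they anticipated.

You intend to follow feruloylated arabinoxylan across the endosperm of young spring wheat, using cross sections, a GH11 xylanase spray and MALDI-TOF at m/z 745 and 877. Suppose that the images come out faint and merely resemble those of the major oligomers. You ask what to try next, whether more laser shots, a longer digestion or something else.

Those options take for granted that a peak's location establishes its identity. If two species share the location, strengthening the signal just gives you more of the mixture. Your equivalent of the unsuspected crystal is the M+2 isotope of an acetylated oligomer, at 743 or 875. As in the discs, the parts compensate: a pentose, an acetyl and two extra neutrons weigh almost exactly as much as a feruloyl. Brighter images could persuade you that ferulate is wherever acetylation is.

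You needn't find a second instrument, as those researchers might, because you can change the sample. Young wheat arabinoxylan is heavily acetylated, and its weak feruloylated peaks emerge once you digest with acetylxylan esterase as well as xylanase. Avoid alkali, which takes off ferulate too. Try a CE6 esterase, first on a feruloylated standard, and then at rising doses on your youngest tissue until the ladders spaced by 42 Da are gone. Map what survives at 745 and 877.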